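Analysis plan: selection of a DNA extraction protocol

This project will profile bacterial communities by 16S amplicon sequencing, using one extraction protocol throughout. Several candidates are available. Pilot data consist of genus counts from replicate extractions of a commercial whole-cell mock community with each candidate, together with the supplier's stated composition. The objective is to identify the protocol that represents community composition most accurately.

Before ranking, we will extract a second supplier's whole-cell mock with every candidate, at least in duplicate. One mock is insufficient because a product can carry its own distortion: ATCC's 20-strain mix can give roughly fivefold excess Bacillus with otherwise reliable methods. Genus shares will be compared with cell fractions multiplied by 16S copy number and rescaled to total one. A mock that every candidate severely distorts in the same way, while recovering the other, will be reported but excluded from ranking. Lysis will not be adjusted to fit it. If both mocks fail throughout, we will examine shared steps.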